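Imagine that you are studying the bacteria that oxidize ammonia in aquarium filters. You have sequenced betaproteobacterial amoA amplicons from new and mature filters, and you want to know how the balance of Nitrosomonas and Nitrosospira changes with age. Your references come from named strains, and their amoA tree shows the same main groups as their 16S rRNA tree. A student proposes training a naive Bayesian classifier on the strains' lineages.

The student is right. Some functional genes do need more work. In nrfA, for instance, close sequences turn up in different phyla, so the classifier's votes disperse unless we prefix each rank with the gene clade. But remember what I said about our two trees: they agree. A sequence's nearest amoA neighbors belong to related organisms, and their votes support the same name. Clade prefixes would contribute little. So train on the usual lineages, classify your OTU representatives, keep the ranks with good bootstrap support, and compare the two genera across filter ages.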